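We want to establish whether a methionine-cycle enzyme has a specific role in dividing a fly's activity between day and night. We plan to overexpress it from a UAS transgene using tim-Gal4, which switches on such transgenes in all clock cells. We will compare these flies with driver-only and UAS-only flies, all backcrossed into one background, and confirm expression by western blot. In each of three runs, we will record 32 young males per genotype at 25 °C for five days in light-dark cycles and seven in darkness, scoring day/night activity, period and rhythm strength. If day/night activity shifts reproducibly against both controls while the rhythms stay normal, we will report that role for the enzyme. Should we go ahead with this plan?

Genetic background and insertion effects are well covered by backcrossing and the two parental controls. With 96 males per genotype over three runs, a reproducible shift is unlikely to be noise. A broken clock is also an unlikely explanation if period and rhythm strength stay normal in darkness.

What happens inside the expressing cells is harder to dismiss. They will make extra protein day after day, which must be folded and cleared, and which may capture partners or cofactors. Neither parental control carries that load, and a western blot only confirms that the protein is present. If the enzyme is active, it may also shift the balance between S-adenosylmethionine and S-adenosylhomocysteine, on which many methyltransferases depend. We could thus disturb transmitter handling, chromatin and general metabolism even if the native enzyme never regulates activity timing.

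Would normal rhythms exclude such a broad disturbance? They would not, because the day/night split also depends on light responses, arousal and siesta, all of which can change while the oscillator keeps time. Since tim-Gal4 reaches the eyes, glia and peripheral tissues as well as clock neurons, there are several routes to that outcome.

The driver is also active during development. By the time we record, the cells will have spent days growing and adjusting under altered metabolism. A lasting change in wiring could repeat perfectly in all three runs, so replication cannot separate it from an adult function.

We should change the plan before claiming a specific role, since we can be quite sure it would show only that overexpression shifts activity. Of these alternatives, the most basic is that any extra protein would do the same. Testing it calls for a protein unconnected with methylation, made in the same cells over the same developmental period. A disabled enzyme is too close a relative, because it could still capture the same partners or cofactors.

Nothing in our set-up predicts how much an irrelevant protein would matter. It took experiments with this driver to show that proteins such as β-galactosidase and luciferase can redistribute activity between day and night while rhythms stay normal. Support for this is still thin and the mechanism unsettled, but it is exactly the pattern we meant to report.

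Our plan should include both of those proteins under tim-Gal4, in the same background and runs, alongside their UAS-only lines. Only a shift that consistently separates the enzyme from them and from the parental controls should count as specific. That would give us good confidence that its identity matters, although our report must leave open developmental effects and the native enzyme's function.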